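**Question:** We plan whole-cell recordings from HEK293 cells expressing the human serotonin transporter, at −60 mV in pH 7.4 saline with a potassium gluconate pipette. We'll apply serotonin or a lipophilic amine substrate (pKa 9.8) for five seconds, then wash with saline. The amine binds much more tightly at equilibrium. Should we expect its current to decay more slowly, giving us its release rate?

**Best answer:** You would be timing the departure of something that can cross the membrane, while washing only one side. Any such compound can collect behind the barrier and seep back afterwards, so the signal lasts as long as the hidden supply does.

Your amine can enter as a neutral base, inhibit the transporter from inside, and then reactivate it as it leaks out. So you may well see a slow tail, even a rebound, but calling it release could greatly overstate how long the molecule stays bound. Tight equilibrium binding cannot validate that reading. Results differ between labs, so test it in your cells.

Record both substrates from the outset in a bath at pH 5.5, buffered with 10 mM MES, keeping the pipette at 7.2. That cuts the neutral fraction about 80-fold. Even then, back-diffusion and rebinding can slow the decay in plain buffer. Apply five to ten times Km, switch directly into 100 µM cocaine at pH 5.5 within 100 ms, and fit single exponentials.

Serotonin should decay at about 3 s⁻¹. With rebinding blocked, your amine may match it completely, meaning that release is no slower than the transporter's return step. Only slowness that survives the blocker supports slow release or a slow conformational change.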